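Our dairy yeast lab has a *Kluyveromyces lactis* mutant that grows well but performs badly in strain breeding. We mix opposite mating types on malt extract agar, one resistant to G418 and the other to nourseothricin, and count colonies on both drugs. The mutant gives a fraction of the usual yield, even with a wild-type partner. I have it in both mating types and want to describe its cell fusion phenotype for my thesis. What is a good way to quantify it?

Pair your plates with a direct look at the mating cells. Colonies appear only when fusion is followed by growth, so plates alone cannot tell you which failed. Even a cell holding both parental nuclei may go nowhere. In *Cryptococcus deneoformans*, which can form dikaryons but often merges its nuclei early, loss of KAR5 lowers recovery about three- to fourfold while sparing cell fusion.

1. Find out when your nuclei merge. Give the parents different nuclear colors and examine young zygotes. Require both colors in one nucleus, since an unmated cell also has a single nucleus. Early merging means that a block there could cost you colonies.

2. Run a pilot dilution series. Include mutant platings with three to four times more cells, then adjust to obtain countable plates.

3. Set up crosses with zero, one and two mutant parents side by side. A normal partner does not necessarily supply the missing function.

4. For each cross, divide double-resistant colonies by colonies on drug-free medium, allowing for dilution. Divide by the wild-type value to get relative recovery, R.

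5. Make the decisive measurement, which requires no outgrowth. Put a fluorescent cytoplasmic label in one parent, inspect about 100 joined pairs, and record the fraction in which it has entered the partner. Divide by the wild-type fraction to get F. Twenty-four hours suits *Cryptococcus*, but use a time course to catch your zygotes before they bud.

6. Compare the results. Low F supports a real cell fusion defect. Normal F with low R points to a later loss, and R/F approximates relative outgrowth provided that pairs form equally often. Look for zygotes accumulating unfused nuclei.

The connection to nuclear timing rests on few species and strains, so your ratios may differ. Before writing that the products arrest or die, move individual zygotes to marked positions on agar and see which ones grow.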